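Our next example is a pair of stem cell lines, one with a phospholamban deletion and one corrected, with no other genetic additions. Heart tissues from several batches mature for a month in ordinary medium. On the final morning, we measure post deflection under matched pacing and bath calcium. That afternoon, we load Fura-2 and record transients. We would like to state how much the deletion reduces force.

A hasty report might call this deficit an underestimate caused by the calcium indicator, and that would be mistaken. Such masking can arise when a sensor like GCaMP buffers calcium for weeks, helping mutant tissue while slightly weakening controls. But look at our timetable. The dye arrived after force was recorded, so it cannot have altered those values. We already have sensor-free measurements and need no extra arms. Go ahead and report one minus the ratio of mean mutant force to mean corrected force, with a confidence interval that accounts for batch.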